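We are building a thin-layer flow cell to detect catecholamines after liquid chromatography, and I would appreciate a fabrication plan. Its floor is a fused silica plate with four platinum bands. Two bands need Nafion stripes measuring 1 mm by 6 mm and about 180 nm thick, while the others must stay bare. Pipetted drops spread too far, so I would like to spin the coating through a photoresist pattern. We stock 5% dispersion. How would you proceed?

The usual approach is to pick resist about ten times the film thickness, here around 2 µm, but that sizes the walls for the polymer after its solvent has gone. Liquid depth is approximately dry thickness divided by solids volume fraction. With 0.3% solids by volume, your stripes represent about 60 µm of dispersion. Low walls would probably remain covered until a continuous membrane was forming, and removing it from the bare bands could drag the stripes off too.

Build the walls 15–20 µm high instead. They should break the surface early enough for the liquid to divide into separate trenches.

1. Prepare a spare silica piece with platinum bands and your narrowest stripe, and take it through the whole process first.
2. Coat it with 15–20 µm of a resist such as AZ 4620, and open trenches over the chosen bands.
3. Add five parts isopropanol to one part of your stock. Thick resist has tolerated this mixture, although alcohol can attack resists.
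4. Dispense it and spin for just 3–10 seconds at 750–1000 rpm.
5. Promote bonding with 20 minutes in a 120 °C convection oven. The film should fall somewhere around 60–420 nm.
6. Find a solvent, soaking time and level of agitation that remove the heated resist and leave the stripes attached.
7. Scan across the stripes for height and raised edges. Trenches may keep more dispersion than a flat plate, so use these readings to correct the dilution or speed.
8. Record any lost stripes or polymer spanning the walls. Answer bridging by depositing less Nafion before you try lowering the resist.

Take the spare piece seriously, because the evidence amounts to a single laboratory's working practice and does not establish how low the walls can go. Check again if you narrow the stripes, particularly as their width nears the resist height.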